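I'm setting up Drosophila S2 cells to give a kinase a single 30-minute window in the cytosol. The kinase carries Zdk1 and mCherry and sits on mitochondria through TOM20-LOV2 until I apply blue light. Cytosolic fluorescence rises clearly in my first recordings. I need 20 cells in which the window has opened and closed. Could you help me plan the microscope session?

Good release does not establish that cargo will return. Plain TOM20-LOV2 is prone to aggregation, which can leave cargo cytosolic despite rapid dark reversion. The evidence comes from GEF-H1 in human cells, so test your kinase first.

After your full exposure and about 30 minutes of darkness, calculate each cell's recovery from bleach-corrected cytosolic intensities as (lit − final)/(lit − baseline). If values approach one and mitochondria regain cargo, keep your anchor. Otherwise, separate TOM20 from LOV2 with moxBFP between coiled-coil linkers, and retest. Budget at least 40 cells, since perhaps only half will recover even then.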